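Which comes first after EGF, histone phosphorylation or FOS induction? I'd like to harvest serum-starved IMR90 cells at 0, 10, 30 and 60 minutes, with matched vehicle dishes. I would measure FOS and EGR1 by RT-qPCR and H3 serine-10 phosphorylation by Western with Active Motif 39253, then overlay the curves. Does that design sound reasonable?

Your histone curve could look flat despite a real response. At 30 minutes in starved IMR90 cells, EGF's detectable effect is a rise in H3K9me2S10ph, meaning phosphorylation on tails dimethylated at lysine 9. That dimethylation stops 39253 from binding. The picture differs across labs, though, and some do pick up growth factor–induced H3S10ph in fibroblasts.

Why the disagreement? The reason isn't established, and it would be wrong to dismiss their results as artefacts. You don't need it settled, because either way you should check your own cells with two antibodies.

Add a dual-mark antibody such as Millipore 05-1354, and test both probes on unmodified, K9me2, S10ph and K9me2S10ph peptide spots. Blot the same replicate lysates with each throughout the series, since the form that dominates at 30 minutes may not dominate at other times. Confirm matching cell cycle profiles, then scale each mark to a loading control and its own vehicle mean. Any point where only the dual mark climbs is a response that 39253 misses. Plot both histone curves against your transcripts.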